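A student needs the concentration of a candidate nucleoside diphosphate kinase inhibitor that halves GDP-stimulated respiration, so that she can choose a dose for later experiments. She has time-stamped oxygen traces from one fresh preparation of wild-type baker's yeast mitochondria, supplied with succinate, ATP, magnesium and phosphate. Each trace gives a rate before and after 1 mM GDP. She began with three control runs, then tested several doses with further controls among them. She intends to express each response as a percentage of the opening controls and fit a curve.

A curve normalized to those opening controls could overstate potency, even placing an inactive dose beyond 50% inhibition. The reason follows from how the signal arises.

The kinase turns ATP and GDP into GTP and ADP, and phosphorylation of that ADP speeds oxygen uptake. The signal in each trace is therefore

D = rate after GDP − baseline rate.

For a baseline B, the first trace can reach about 2.3B, whereas later ones reach about 1.25B and stay there for hours. The increments are about 1.3B and 0.25B. Calling the later increment d makes the first roughly 5d.

The mean of n controls that include the first is then

[5d + (n − 1)d]/n = d(n + 4)/n.

A dose that leaves a true fraction f of the response appears to leave fn/(n + 4). With three controls, this is 3f/7, so f = 1 reads as nearly 60% inhibition. Shuffling the order merely moves the extra 4d to another point on the curve. It has to be kept outside the fit, which leads to these steps.

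1. Report the first GDP trace separately, with its time since isolation. In future preparations, designate this untreated run beforehand.
2. Among vehicle traces starting 15–30 minutes later, require two consecutive values of D to agree within normal repeatability.
3. Use only subsequent doses and vehicles, interleaved in balanced order. Base replication on plateau scatter, since d is only around 50 nmol O/min/mg.
4. Require a closing vehicle response at the same level. If the records cannot establish this stability, repeat the series.
5. Calculate f = mean dose increment/mean interleaved vehicle increment, fit f against concentration, and read off f = 0.5 if the doses span it.

The factor of five rests on one laboratory's wild-type strain at 1 mM GDP. She should inspect her own controls in run order and should not use it as a correction factor.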